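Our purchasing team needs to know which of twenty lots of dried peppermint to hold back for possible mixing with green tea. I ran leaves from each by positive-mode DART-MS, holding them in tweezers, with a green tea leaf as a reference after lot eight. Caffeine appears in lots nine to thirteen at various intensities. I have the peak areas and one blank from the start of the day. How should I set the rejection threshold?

Remeasure before choosing a threshold, because your positives directly follow the tea. Bare dried leaves can char and drop fragments into the inlet, where they may keep releasing caffeine during later runs. Your morning blank cannot exclude that.

Inspect and clean the interface until blanks are clear. Then rerun the lots and reference in paper, which traps fragments but lets caffeine out. Wearing gloves, fold a 7 cm cellulose filter disc twice into a cone, load 10 mg into its point and close it by clamp pressure alone. Centre the point in the gas across a 3 cm source-to-inlet gap, keeping the clamp clear and the height constant. Begin at 350 °C, 3 L/min helium and 50 V on the grid for 30 seconds.

Confirm in triplicate that mint containing a little tea gives caffeine above a signal-to-noise ratio of 3. Run empty cones first and after strong signals.

Hold lots that repeat positive after a clean blank. This screen is qualitative and can miss traces, so a numerical rejection limit requires extraction and LC-MS/MS.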